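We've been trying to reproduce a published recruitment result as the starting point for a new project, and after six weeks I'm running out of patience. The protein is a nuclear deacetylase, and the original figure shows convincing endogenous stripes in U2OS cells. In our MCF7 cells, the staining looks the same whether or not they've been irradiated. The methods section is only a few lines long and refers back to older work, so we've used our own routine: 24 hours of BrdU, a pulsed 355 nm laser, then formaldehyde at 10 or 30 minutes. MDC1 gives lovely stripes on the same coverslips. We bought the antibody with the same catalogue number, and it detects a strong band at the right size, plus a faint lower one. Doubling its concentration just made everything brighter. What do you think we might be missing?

My best bet is that you're missing a pre-extraction step. Abundant soluble protein can hide a small recruited fraction, and more antibody brightens both. MDC1 recruits so strongly that it shows up regardless.

I'd work through these in order:

1. Remove the soluble pool. Try ice-cold CSK buffer with 0.5% Triton X-100 for 2 or 5 minutes before formaldehyde, alongside direct fixation. Pipette gently, as extracted cells lift easily.
2. Fix earlier. Some deacetylases arrive and leave within minutes, so compare 2, 5 and 10 minutes. Irradiating successive fields gives you a time course on one coverslip.
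3. Raise the dose. Your protein may need more damage than MDC1, so try 1.5 and 2 times your usual power, stopping short of visible burns.
4. Run U2OS alongside MCF7. Stripes only in U2OS would point to a cell line difference.
5. Check the staining after siRNA. A band of the right size doesn't establish specificity in immunofluorescence, and lots vary. If nuclear signal persists despite good knockdown, change antibody.

Combine the first two in your next run, ideally in both lines, and email the authors now for their protocol and antibody lot. If that fails, image a GFP fusion live in U2OS. If that is also negative across doses, I wouldn't build the project on this result.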